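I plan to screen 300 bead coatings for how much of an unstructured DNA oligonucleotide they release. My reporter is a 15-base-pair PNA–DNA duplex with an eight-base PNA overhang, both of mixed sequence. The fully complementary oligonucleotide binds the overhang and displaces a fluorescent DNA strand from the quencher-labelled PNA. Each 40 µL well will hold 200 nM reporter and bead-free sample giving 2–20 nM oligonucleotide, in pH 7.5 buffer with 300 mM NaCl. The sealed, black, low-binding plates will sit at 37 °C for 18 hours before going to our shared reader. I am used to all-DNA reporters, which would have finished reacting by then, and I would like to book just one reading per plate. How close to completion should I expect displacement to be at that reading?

How fast does the reaction need to be? The reporter is in at least tenfold excess, so I can treat the kinetics as pseudo-first-order, with at least 180 nM remaining. Eighteen hours is 64,800 seconds, and 99% completion takes 4.6 time constants. I therefore need a rate constant of 4.6 / (1.8 × 10⁻⁷ M × 64,800 s), or about 400 M⁻¹ s⁻¹.

Could PNA be that much slower than DNA? An eight-base DNA toehold typically gives around 10⁶ M⁻¹ s⁻¹, so I have a margin of 10⁶ / 400, or 2,500-fold. Single-stranded PNA can adopt compact conformations that slow binding, but I would not expect a short, mixed-sequence overhang at 37 °C to use up that margin.

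Does the tight PNA–DNA duplex trap the fluorescent strand? Each step of branch migration swaps one PNA–DNA pair for another, so there is no net penalty. The steps may be slower, but the toehold also holds the invader more firmly, giving it longer to finish. The eight extra pairs make the overall exchange strongly favourable.

Might something else stall it? The oligonucleotide is unstructured and fully complementary, and 300 mM salt is compatible with PNA–DNA pairing. Mixed sequences make triplexes unlikely. The beads are gone, so they cannot keep releasing or rebinding DNA, while sealed, low-binding plates limit evaporation and adsorption.

What should I expect, then? Displacement should be essentially complete, probably above 99%, across the whole 2–20 nM range. That means nearly all the oligonucleotide has reacted, while only 2/200 to 20/200, or 1–10%, of the reporter has opened. I am confident of this, although it rests on a wide kinetic margin rather than a measured rate for my sequence, and I will book one reading per plate.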